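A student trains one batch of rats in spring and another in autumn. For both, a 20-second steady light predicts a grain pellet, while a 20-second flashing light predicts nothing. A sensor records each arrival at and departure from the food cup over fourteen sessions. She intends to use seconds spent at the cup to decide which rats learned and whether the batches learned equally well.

**1. If a rat spends equal time at the cup during both lights, has it failed to learn?**

It may still have learned, visiting more often or sooner during the rewarded light. Which measure reveals discrimination differs among rats, batches and stages of training, even under one protocol. She should conclude failure only when every measure agrees.

**2. How should she score the records?**

She should calculate each trial's entries, percentage time and 20 seconds minus first-entry latency, giving inactive trials zeros and treating rats already inside consistently. Taking one rat at a time, she pools both lights and all sessions, z-scores each measure, and runs principal component analysis without cue labels. The first component, signed toward approach, gives trial scores weighted for that animal. She averages these by light and session and tests batch × cue and batch × cue × session.

**3. Can those scores replace the raw measures?**

No, she must report all three too. Standardizing removes overall response levels, and the component can reflect drift across sessions. The approach has been little tested, so she should compare each rat's component and raw curves.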